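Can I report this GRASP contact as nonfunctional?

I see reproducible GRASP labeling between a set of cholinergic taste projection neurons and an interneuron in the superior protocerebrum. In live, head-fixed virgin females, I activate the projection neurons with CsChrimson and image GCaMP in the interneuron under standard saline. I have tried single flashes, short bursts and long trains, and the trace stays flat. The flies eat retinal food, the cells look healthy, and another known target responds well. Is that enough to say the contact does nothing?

Best answer: Not yet. Inhibition in an intact brain can suppress the whole detectable calcium response to a real input, whichever light pattern you use. Your other target shows that stimulation works, but it tells you nothing about the inhibition acting on this pathway. The experiment you are missing is to block inhibition and look again.

1. Image the dendrites where the GRASP signal lies. Treat axons separately, since they may stay ambiguous when dendrites respond.
2. In carbogenated saline, deliver four 5 s trains of 10 ms red pulses at 40 Hz, 20 s apart.
3. Bathe the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, then repeat those trains with the drugs present. Picrotoxin blocks GABA-A receptors and glutamate-gated chloride channels, and CGP54626 blocks GABA-B receptors.
4. Also try 300 µM picrotoxin with 50 µM CGP54626, which may give a larger signal. Save tetrodotoxin and excitatory antagonists until there is a response to challenge.
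5. Give the same drugs to flies lacking retinal or the driver, and to flies lacking the contact if you have any. Even unconnected cells become spontaneously active, so accept only stimulus-locked rises.
6. Compute ΔF/F = (F − F0)/F0, with F0 averaged from 10 s to 0.2 s before onset. Integrate from onset to 1 s after offset, relative to the last prestimulus second.
7. Average within each fly, collect roughly 10-20 flies per group, and use Mann-Whitney tests with Holm correction. Stay with virgin females throughout.

A response that emerges under the drugs and is absent in controls supports a functional pathway that was suppressed in your preparation. Report the flat saline traces beside it. It would not prove a direct synapse, locate the inhibition or show gating by internal state. The doses come from a single connection, so treat them as a starting point, and call continued silence inconclusive.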